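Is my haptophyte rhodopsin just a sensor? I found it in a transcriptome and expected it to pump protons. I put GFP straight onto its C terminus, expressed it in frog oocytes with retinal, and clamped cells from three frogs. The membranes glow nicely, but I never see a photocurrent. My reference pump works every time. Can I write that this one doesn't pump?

Not yet. A functional pump can lose its current when GFP, or even a little epitope, sits directly on its C terminus. Glowing membranes only tell you where the protein is, and more frogs won't fix the construct.

You need two more clones. First, delete GFP and keep the natural ending. Second, since untagged protein can fail through poor delivery, trim any predicted targeting peptide and add a leader consisting of residues 1–105 of the rat gastric H+/K+-ATPase β-subunit followed by the first ten residues of Coccomyxa rhodopsin. After your rhodopsin, put the Kir2.1 Golgi trafficking signal, then eYFP, then the Kir2.1 ER export signal.

Give sibling oocytes about 30 ng of cRNA for either new clone, the old fusion or your reference. After two to three days at 16°C with 1 µM all-trans-retinal, measure light responses between −120 and +30 mV.

Support for this layout comes from essentially one rhodopsin, so your comparison is the real check. Should all versions fail, try another assay on untagged protein before writing anything.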